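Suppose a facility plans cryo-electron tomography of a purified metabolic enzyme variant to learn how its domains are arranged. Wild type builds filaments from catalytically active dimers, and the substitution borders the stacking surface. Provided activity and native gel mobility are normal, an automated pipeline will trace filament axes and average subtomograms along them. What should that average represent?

A hasty average could present a few rare filaments, or mistraced noise, as the structure of the whole sample. To see why, follow the selection. The assay counts turnover from active dimers, stacked or free. The gel reports migration under its own conditions. The tracer then keeps only elongated objects. No step establishes what most of the frozen protein looks like.

That gap matters for human cystathionine beta-synthase P422L, which can resemble wild type biochemically while showing just dimers and occasional tetramers in ligand-free ice. My own reading is that its dimer contacts are weakened. Whether this enzyme does likewise must be settled from images.

Freeze variant and wild type at one concentration in one buffer, with and without ligand, watching for precipitate. Take a few untilted micrographs of each. If wild type alone is filamentous, I would begin with single-particle data: blob-pick at dimer dimensions, use a box 1.5–2 times the longest axis, add a larger pick for pairs and leave helical symmetry off. Release the tracing pipeline only for conditions where the variant visibly forms filaments.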